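A fly physiologist might take it for granted that Gal4, the genetic switch used to express a gene in larval muscle, does nothing alone. In fact it can weaken the muscle's response to packets of transmitter, by an unknown route. Against unmodified larvae, the expressed gene appears responsible.

Mouse geneticists similarly flank a gene with short DNA markers so that an enzyme can excise it in one tissue. The markers alone can nearly silence it throughout the body, possibly through faulty RNA processing. Without fully marked, enzyme-free controls, excision gets the blame. In each case, the equipment for an intervention has an effect that the control misses.

**Exercise**

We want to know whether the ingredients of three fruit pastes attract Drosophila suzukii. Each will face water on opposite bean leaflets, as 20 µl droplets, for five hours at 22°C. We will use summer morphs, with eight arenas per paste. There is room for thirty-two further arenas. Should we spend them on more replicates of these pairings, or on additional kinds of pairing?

**Solution**

The existing comparisons change the contents and their physical form together. When form has an effect, it enters every replicate, and repetition just measures the mixture more precisely.

The fruit ingredients are the intended intervention, like expression or excision. The persistent blob is the equipment, like Gal4 or the markers, and water fails to reproduce it. These flies visit and stay on foodless agar far more than on water, sometimes rivalling their response to bait. All three pastes could thus be declared attractive merely for being pastes.

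Choose additional pairings. Prepare a blank from agar and water only, starting at 1–2%, and verify without flies that 20 µl droplets resemble the pastes in size and last five hours. Assign eight arenas to each paste against agar, and the remaining eight to agar against water, which measures the response to the blank. Randomise sides and analyse each pairing separately, since visits to agar depend on its neighbour. Credit a paste's ingredients only with its advantage over agar.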